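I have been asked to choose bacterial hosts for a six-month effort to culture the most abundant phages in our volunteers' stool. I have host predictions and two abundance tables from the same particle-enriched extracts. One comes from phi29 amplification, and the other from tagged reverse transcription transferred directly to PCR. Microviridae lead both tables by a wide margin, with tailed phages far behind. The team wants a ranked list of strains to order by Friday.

Most people would average the tables and order hosts for the top entries, trusting the agreement. That could commit six months to whichever phages amplify best. Phi29 favors small single-stranded circles, and our second workflow can return just as many without second-strand synthesis. The suspected reason is that reverse transcriptase copies exposed single-stranded DNA, after which carried-over primer provides the second tag. Our tables may share one distortion.

I will shortlist candidates separately among single- and double-stranded phages within each volunteer. Next I will design quantitative PCR assays for the leaders of both groups and measure genome copies in unamplified extract, allowing for strand number in the standards. Those counts will determine the host ranking. A standard unamplified library would undercount single-stranded genomes, so it cannot substitute.

Reports from different labs conflict, and Microviridae could really be our most abundant phages. Comparing the counts with the length-adjusted read shares will check that. Friday's list will be provisional and cover hosts for both groups.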